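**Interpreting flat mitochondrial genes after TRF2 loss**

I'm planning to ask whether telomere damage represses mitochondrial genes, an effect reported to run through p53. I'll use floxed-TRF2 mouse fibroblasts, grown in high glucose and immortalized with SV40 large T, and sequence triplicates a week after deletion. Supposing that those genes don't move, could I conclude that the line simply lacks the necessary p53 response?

**Top answer**

Your explanation assumes that something told to stop has stopped completely. Suppression often leaves a fraction running, which matters when the drive is strong. In reaching experiments, people asked to stop deliberately correcting for a rotated cursor probably keep doing a little of it, inflating what gets scored as unconscious learning.

Large T gives the order here, and a week of uncapped telomeres probably activates enough p53 to defy it. You would underestimate the response, and might discard an informative negative result as a defect of the line.

These cells aren't p53-null. Predict that they will induce p53 targets and stop proliferating, which can happen while mitochondrial genes barely change. Confirm TRF2 loss, then test your ranked results for Hallmark p53 enrichment and inspect Cdkn1a, Mdm2 and Gdf15. If they are up, report unchanged mitochondrial genes despite p53 target induction. Large T could still dampen the response, so confirm the negative in nonimmortalized fibroblasts if you can.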